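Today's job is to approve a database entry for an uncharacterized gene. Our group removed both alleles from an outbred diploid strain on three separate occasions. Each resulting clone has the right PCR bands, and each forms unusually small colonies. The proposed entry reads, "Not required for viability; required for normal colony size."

I cannot approve either statement yet. All three clones could have lost heterozygosity across a chromosome, perhaps because nothing else survives this deletion. Repeating the knockout would simply repeat that filter.

I need genome sequences from the immediate parent, each null and control edits. Wherever the parent is heterozygous, I will chart alternate reads / total reads, looking for stretches that move from 0.5 to 0 or 1. If every null has a large one, I can record only viability in that changed background, leaving the cause of the small colonies unassigned.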